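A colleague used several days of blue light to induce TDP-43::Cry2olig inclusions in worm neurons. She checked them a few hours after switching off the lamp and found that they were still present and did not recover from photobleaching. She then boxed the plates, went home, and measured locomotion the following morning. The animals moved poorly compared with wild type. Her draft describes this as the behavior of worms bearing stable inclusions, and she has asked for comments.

A whole night of darkness separates her last image from her first behavioral measurement. Such inclusions may show no fluorescence recovery at six hours but disappear by roughly twelve, with the signal later becoming mostly nuclear. Bleaching tests rapid exchange and cannot establish overnight survival. Her worms may therefore have had few inclusions left, and their poor movement could reflect lasting injury or the fusion's own toxicity.

She should describe this run as a recovery experiment and repeat it with illumination ending that morning. Testing should begin at once and end within six hours, with siblings imaged alongside. The proper comparisons are the same strain reared dark and illuminated Cry2olig-only animals.

Because laboratories disagree about persistence, she should also determine it in her strain. That means imaging a new cohort at each of 0, 1, 6, 12, 16 and 24 hours and counting inclusions over a fixed neurite length. The excess over age-matched dark animals, divided by the initial excess, gives the fraction remaining. Assays requiring inclusions belong where that fraction is near one.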